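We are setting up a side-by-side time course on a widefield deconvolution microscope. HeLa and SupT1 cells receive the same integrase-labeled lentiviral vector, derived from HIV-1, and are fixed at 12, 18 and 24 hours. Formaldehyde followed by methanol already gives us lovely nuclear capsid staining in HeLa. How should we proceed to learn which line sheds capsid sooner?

Your stain would make SupT1 falsely appear to uncoat sooner. Nuclear capsids are masked by CPSF6, and although methanol overcomes this in HeLa, SupT1 also requires displacement with PF74. Add 15 µM for the final 2 hours before each fixation, retaining 10 minutes of ice-cold methanol afterward. Validate the treatments singly and together in each line, then trim the pulse to the shortest that works. Check for disappearing nuclear spots against DMSO controls. Reserve PF74-free samples for position, integrity and DNA exposure, because the drug can alter all three.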